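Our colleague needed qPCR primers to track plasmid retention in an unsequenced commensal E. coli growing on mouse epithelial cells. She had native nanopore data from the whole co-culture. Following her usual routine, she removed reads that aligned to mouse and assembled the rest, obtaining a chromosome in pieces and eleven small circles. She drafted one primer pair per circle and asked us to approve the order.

Hold the order, because some primers may target mouse DNA. Unaligned reads include host repeats, which can assemble into false plasmids and fragment the chromosome. Basecall again with a 6-methyladenine model and reassemble only non-mouse reads methylated at Dam sites, a mark that E. coli has and mice lack. No bacterial reference is needed. As an unvalidated starting point, require three confidently called sites, at least half methylated, and confirm that mouse-aligned reads rarely pass. Check rejected reads for small plasmids, then design primers against methylated circles that match no mouse repeats.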